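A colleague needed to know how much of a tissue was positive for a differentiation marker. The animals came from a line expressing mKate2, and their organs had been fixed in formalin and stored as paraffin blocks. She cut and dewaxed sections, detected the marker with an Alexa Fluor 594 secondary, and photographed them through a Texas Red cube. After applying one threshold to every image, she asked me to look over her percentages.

First image a reporter-positive section that has been dewaxed, rehydrated and mounted with only DAPI. Native mKate2 fluorescence can survive formalin and paraffin, with no antibody or retrieval needed, and her Texas Red cube collects it together with Alexa Fluor 594. She should expect her percentages to include reporter cells. Where those are plentiful, the area could be several times too large.

Beside that section she needs reporter-negative tissue with the same treatment and processing, viewed at identical exposure and display settings. Extra signal filling the expected cell bodies indicates mKate2. This check matters because the evidence for survival is qualitative and comes from mouse airway.

If the cells show, I recommend staining fresh sections with Alexa Fluor 647, excited near 640 nm. She should set the threshold from both controls, confirm that the reporter-only slide gives almost no area in the new channel, and verify antibody specificity on reporter-negative tissue.

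I would not try to rescue the existing images. A stricter threshold cannot separate equally bright signals, and masking reporter cells may discard real marker.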